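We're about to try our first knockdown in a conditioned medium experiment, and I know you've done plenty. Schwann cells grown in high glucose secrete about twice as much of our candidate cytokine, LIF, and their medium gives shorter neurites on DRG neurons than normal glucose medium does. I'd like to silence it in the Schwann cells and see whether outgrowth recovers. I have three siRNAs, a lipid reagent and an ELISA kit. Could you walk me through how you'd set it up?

I'd transfect first, wash, and collect medium once the knockdown is established, so the neurons never see the lipid. Start by testing each siRNA separately at 1, 3, 10 and 25 nM on Schwann cells at 50 to 70% confluence, alongside non-targeting and lipid-only controls. Keep the best two, each at a dose that roughly halves LIF by ELISA, back to the normal glucose level, and one that removes at least 70%, with healthy cells. The neurons may need some LIF, so deep knockdown alone could hide a recovery. If transfection is poor, try nucleofection or lentiviral shRNA.

For the real run, keep your usual glucose exposure and change the medium the morning after transfection. At 48 hours, wash three times and condition for 24 hours in a low-serum medium the neurons tolerate. Spin out debris, freeze single-use aliquots, and run the ELISA on every batch. Count the cells too, since fewer cells would also give less LIF.

Run the non-targeting control and both siRNAs at both doses in normal and high glucose. Include unconditioned medium at both glucose concentrations and match the final glucose on the neurons, because carryover could itself affect neurites. Check your base medium, as standard Neurobasal and high glucose DMEM already contain 25 mM. A mannitol group on the Schwann cells covers osmolarity.

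Apply the medium at the dilution that gave your original effect, keep NGF constant, and measure βIII-tubulin-stained neurites blind at your usual endpoint. Aim for 50 to 100 neurons per condition in each of at least three independent preparations, treating the preparation as your n.

Recovery to the normal glucose non-targeting level with both siRNAs, reversed by adding recombinant LIF back to the high glucose level, would be convincing. If only one works despite similar knockdown, suspect an off-target effect. If knockdown also shortens neurites in the normal glucose group, you may have removed too much, which graded LIF add-back will test. If neither siRNA works, titrate a neutralising antibody before moving to another candidate.

While you optimise, spike normal glucose conditioned medium with LIF up to the high glucose level. LIF often promotes sensory neuron growth, so this is a cheap early check that it acts in the direction you expect.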